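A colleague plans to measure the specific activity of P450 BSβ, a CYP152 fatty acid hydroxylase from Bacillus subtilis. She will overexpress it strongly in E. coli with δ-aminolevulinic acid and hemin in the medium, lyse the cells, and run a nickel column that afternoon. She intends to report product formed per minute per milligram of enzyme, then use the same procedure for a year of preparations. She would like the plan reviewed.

A rate per milligram would understate this enzyme's activity if some of those milligrams had no heme. Its relatives, the decarboxylases OleTJE and OleTLA, purify only about half loaded after strong overexpression, because E. coli supplies too little heme even with supplements. Incubating their lysates with hemin brings loading to roughly three quarters and gives about 1.5 times as much heme-bound enzyme. A hydroxylase may well respond similarly, but she should find out before adding a day to every preparation.

She should divide one clarified lysate equally and purify one portion immediately. The other gets 0.02 mg hemin per mg total protein and 16 hours of incubation before an identical purification. For each product, she should measure heme by pyridine hemochromagen and protein by Bradford, then calculate moles of heme per mole of enzyme. She also needs total activity and activity per heme, since wrongly attached heme registers in the assay.

Finding the untreated portion already well loaded, or the treated portion richer in heme but no more active, would persuade me to keep her original plan. If occupancy and total activity both climb, she should adopt the incubation for the year.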